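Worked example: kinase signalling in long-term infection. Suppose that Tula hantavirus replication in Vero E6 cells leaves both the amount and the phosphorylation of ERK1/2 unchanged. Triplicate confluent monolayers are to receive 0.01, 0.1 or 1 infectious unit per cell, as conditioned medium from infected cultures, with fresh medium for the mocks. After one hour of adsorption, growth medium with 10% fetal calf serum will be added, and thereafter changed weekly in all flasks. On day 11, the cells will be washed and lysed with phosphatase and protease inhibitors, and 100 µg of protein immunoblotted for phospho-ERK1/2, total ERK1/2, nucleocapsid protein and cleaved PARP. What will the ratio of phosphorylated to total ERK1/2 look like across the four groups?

ERK1/2 phosphorylation reflects the signals that cells are receiving around the time of lysis. Since we have supposed that replication itself has no effect, a difference between groups would have to come from something else in their treatment.

The one candidate is the inoculum. Infected flasks receive conditioned medium, with its secreted growth factors and cytokines, whereas the mocks receive fresh medium. Could this imitate a dose-dependent effect of the virus? It might in a lysate made within hours, but ERK responses to such factors usually peak within minutes and subside over hours. To matter here, the effect would have to last 11 days, through the addition of 10% serum, itself a strong ERK stimulus given to every flask, and through a medium change at about day 7. That is very unlikely. By harvest, all the cultures will have had the same medium for about four days.

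Nucleocapsid protein will confirm infection, although 11 days of spread may have narrowed the differences between doses, and cleaved PARP will indicate any apoptosis. Dividing the phosphorylated signal by total ERK1/2 corrects for small loading differences in the 44 and 42 kDa bands.

The ratio of phosphorylated to total ERK1/2 will therefore be essentially the same in all four groups. Normalised to the mocks, it will be about 1 at 0.01, 0.1 and 1 infectious unit per cell, with ordinary scatter among triplicates and no trend with dose.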